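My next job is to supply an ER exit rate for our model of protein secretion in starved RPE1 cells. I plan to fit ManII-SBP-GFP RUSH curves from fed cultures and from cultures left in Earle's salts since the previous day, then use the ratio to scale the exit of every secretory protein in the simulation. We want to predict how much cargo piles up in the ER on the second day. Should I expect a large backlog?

Each RUSH curve comes from a chain of events: biotin enters the cell, the reporter leaves its streptavidin hook, and the freed protein travels to the Golgi. My fit would fold all of that into one rate, for one cargo.

I expect that rate to be lower in starved cells, and the model could then predict a broad backlog simply because I gave it to every protein. I shouldn't trust that prediction. After 24 hours in EBSS, ManII-SBP-GFP is still delayed in RPE1 cells, but SLF-released ss-DsRed and endogenous ERGIC-53 are back near fed rates. Release by biotin may have slowed, or ManII export may really be slow. Neither would justify a global scaling factor. Averaging several RUSH cargoes wouldn't protect me, as any release delay could enter every curve.

Before fitting anything, I need to do the following.

1. Set up fed cells and cells given a complete change into EBSS for 2 and 24 hours. The early point should show slowing in every assay.
2. Time Golgi arrival of the RUSH reporter after 200 nM biotin.
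3. In parallel, time Golgi arrival of FKBP-aggregated ss-DsRed after 50 µM SLF.
4. Measure the accumulation of endogenous SNAP-tagged ERGIC-53 at new peripheral sites, my trigger-free proxy for export.
5. If only RUSH stays slow, repeat it with much more biotin in fed and starved cells. If the gap closes, release was limiting, and the delay doesn't belong in an exit term.
6. If the gap remains, move ManII into the SLF system. A delay that moves with it supports a separate ManII rate, while one left behind with RUSH points to the assay.

I'll lower the shared exit rate only where both release systems and the endogenous cargo slow. My working model will have an early dip, followed by recovery to about the fed rate at one day.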